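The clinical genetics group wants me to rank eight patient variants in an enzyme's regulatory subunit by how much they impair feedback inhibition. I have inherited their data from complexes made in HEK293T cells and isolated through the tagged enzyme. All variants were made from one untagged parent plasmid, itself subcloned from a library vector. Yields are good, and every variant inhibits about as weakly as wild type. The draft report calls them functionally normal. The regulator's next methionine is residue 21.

Before I sign that, I need a wild type that demonstrably works. All nine constructs share a leader, and any library bases left there might make translation start mainly at Met21. The resulting protein could assemble nicely while lacking regulation. Every variant would then look normal, and substitutions before residue 21 would not even be in the protein.

So I'll read the parent's upstream junction and strip out whatever was inherited, leaving a Kozak element and the native coding region, second residue unchanged, with no tag. Alongside it I'll make an intentional Met21 start, checking both from promoter to downstream junction.

Twenty residues at 0.11 kDa each gives 2.2 kDa. I'll put old wild type, new wild type and the deletion in adjacent lanes. If the old material matches the deletion or splits in two, I can't trust the ranking. Next I'll measure specific activity and inhibition for these and for bare enzyme.

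This explanation has little direct evidence behind it, so I'll seek confirmation by mass spectrometry. I'll rebuild and score the variants once the reference is intact and responsive.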